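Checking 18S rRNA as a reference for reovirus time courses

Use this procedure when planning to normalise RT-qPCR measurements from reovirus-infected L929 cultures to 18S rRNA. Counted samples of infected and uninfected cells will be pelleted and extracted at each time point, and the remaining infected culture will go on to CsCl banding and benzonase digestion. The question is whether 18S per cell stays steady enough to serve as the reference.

1. Confirm that the tubes contain the counted cell pellets. An uninfected gradient is needed when RNA in a purified reovirus band is proposed as cargo, because L929 host RNA appears at that position even without capsids. These pellets are taken before purification and address cellular abundance, so the uninfected cells are a sufficient control.

2. Extract equal cell numbers with a fixed amount of spike RNA, so that uneven recovery is not mistaken for a biological change.

3. Treat with DNase and include no-RT reactions, because ribosomal DNA would also amplify.

4. Reverse-transcribe equal shares of each extract with random primers, as mature 18S lacks a poly(A) tail. Dilute the cDNA to bring this abundant target into the assay's linear range.

5. Compare spike-corrected cycle values across times and conditions in replicate cultures. Set the tolerable drift beforehand, since any drift will carry into every normalised result.

6. Adopt 18S as the reference if it stays within that tolerance, and choose another transcript if it does not.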